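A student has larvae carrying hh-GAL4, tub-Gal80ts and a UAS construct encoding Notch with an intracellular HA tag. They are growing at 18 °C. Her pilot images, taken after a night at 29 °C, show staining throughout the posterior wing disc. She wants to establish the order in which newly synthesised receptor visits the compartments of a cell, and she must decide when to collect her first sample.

A hasty schedule would begin at six to eight hours and miss the receptor's first journey entirely. A better one follows from how the signal arises.

Warming inactivates Gal80ts, allowing GAL4 to drive transcription. Bright, widespread staining requires prolonged accumulation, but detection requires only that one cell has made enough protein. If cells escape repression at different times, the earliest will stand alone among dark neighbours. That explanation is untested, but isolated positive cells can indeed appear by two hours.

Their protein must be young. Because membrane receptors enter the endoplasmic reticulum first, it appears in perinuclear puncta, which apical images miss. Cooling then restores repression, leaving a roughly synchronous batch to follow in individual cells without making clones.

She should therefore warm larvae for two hours, fix some, and chase the rest at 18 °C. High-magnification stacks should span the whole cell, with anterior tissue defining background. The approximate sequence is ER at zero hours (Calnexin), Golgi at one (Golgin84), apical membrane at two, and endosomes at four (Rab5, Rab7). Merging cells call for a shorter pulse, and absent signal for a longer one.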